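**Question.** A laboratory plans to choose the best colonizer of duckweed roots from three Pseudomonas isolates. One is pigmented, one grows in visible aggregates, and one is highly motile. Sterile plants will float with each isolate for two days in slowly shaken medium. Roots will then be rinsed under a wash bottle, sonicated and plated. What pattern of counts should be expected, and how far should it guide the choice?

**Model answer.** The samples differ in physical form, and they pass through a separation before being measured. Because separations sort by such properties, a ranking can reflect recovery as much as abundance. Mouse brains with loose amyloid plaques illustrate this: their extracts can rank highest for aggregates after a moderate spin and lowest after a hard one, probably because the harder spin removes plaque fragments.

Here the jet of liquid does the sorting, and the aggregating isolate is most exposed. Its count may be too low, causing a good colonizer to be rejected. Floc-forming Bacillus can lose most of a thick root biofilm during handling, but for Pseudomonas on duckweed this is only a suspicion, and the true order cannot be predicted.

Rinse-resistant counts should not decide the choice unchecked. Replace the jet with two slow dips, and photograph roots before and after, which should reveal any substantial shedding. Also put at least six colonized plants per isolate into fresh medium, each with a marked sterile plant, and count the newcomer's root bacteria after 48 hours. If little washes off, direct counts may suffice. If much does and the rankings differ, regard them as minimum values and lean on the plant-to-plant result.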